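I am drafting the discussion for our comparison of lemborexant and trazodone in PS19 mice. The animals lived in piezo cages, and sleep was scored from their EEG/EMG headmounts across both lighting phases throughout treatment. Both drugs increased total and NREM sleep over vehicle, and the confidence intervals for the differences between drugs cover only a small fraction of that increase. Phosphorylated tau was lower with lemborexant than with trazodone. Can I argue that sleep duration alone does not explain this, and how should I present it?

Piezo cages infer sleep from stillness and regular breathing, so they can count sedated wakefulness as sleep to a different degree for each drug. That matters when a match between drugs rests on piezo estimates. Your sleep times came from EEG/EMG, which separates quiet waking from sleep using brain and muscle activity, so you can go ahead with your interpretation.

Present each drug's gain over vehicle in total and NREM sleep first, with light and dark phases shown separately. Follow that with the direct differences between drugs and their confidence intervals, so readers can see how small any remaining gap is beside the gain. Then give the lemborexant versus trazodone comparison for phosphorylated tau, with its effect size and interval, treating the mouse as the unit of analysis.

In the discussion, state that the drugs lengthened sleep comparably but differed in their effect on tau, so duration alone is insufficient to explain the difference. Keep the claim to duration, because sleep depth, other features of sleep architecture and actions unrelated to sleep could each contribute. You need no further recordings to support that statement.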